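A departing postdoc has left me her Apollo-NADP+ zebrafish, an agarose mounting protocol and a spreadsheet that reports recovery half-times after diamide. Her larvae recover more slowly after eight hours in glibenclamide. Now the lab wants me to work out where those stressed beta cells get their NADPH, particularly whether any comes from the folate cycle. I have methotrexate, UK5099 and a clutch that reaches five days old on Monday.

A quick run with both drugs in the dish all day, fed into her spreadsheet, could miss the folate contribution twice over. Long methotrexate exposure can erase the effect, and half-time would overlook it even if it survived.

Timing matters most. Stress apparently builds a larger NADP+ pool and uses folate cycling to reduce it. Blocking the cycle late strands that extra NADP+ in its oxidised form, which lowers anisotropy. Blocking from the start may also inhibit NAD kinase, so the pool never grows. Nor can I cut everything to an hour, since the cells may not have adapted by then.

A fish imaged at 16:00 therefore gets 20 µM glibenclamide at 08:00 and 50 µM methotrexate or vehicle at 15:00. Every later fish has both times shifted. I also need unstressed fish with and without methotrexate, an eight-hour co-treatment group, and stressed fish given 200 µM UK5099 for the last hour. I want 10 to 15 per group, after a pilot to size the deficit.

Each recording is five minutes of baseline, five of 10 mM diamide and ten of washout. Those timings come from microfluidics, so I must check that in agarose the drop levels off and unstressed fish recover in about five minutes.

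I will fit the phases separately and add a column for the anisotropy difference r(20 min) − r(5 min). Half-time will mean halfway through each fish's own recovery, with no forced return to baseline. I expect UK5099 to slow recovery, late methotrexate to lower the plateau at a similar half-time, and co-treatment to show no such deficit.

Before believing any of it, I will compare raw baselines, check that the diamide drops match in depth and speed, and confirm that the unresponsive sensor variant stays flat. These are only drug effects, so the kinase story remains a hypothesis until I measure NADP pools.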